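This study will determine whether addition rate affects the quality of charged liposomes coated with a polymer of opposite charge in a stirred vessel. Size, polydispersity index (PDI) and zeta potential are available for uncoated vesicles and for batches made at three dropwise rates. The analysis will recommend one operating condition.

The usual first analysis compares the dropwise rates and stops if they agree. However, all may aggregate alike, probably because early, charge-reversed vesicles bind later arrivals. We will therefore compare replicate slow, roughly 250 µL/s and single-injection additions into vigorously stirred excess polymer, ranking size and PDI against uncoated values. Because the threshold is unknown, rate will be declared unimportant only if the fastest addition also yields no improvement. Persistent aggregation will prompt tests of both lower and higher polymer concentrations, since too little causes clumping but more is not always better.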